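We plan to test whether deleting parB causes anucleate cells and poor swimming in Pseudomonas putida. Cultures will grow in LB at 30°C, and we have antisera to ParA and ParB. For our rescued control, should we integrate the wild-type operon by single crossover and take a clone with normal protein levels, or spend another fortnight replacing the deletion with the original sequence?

Your first option lets an early requirement, making the protein, vouch for everything that comes afterwards. Such evidence flatters a system, because it can look normal while a more demanding step fails. An inhibitor of cytomegalovirus entry, for instance, can leave binding to chilled cells untouched yet reduce the virus retained at body temperature, possibly because the cold assay sees only the first loose contact.

Your blot likewise stops short of the job that matters, which is moving chromosomes. If a clone with perfect bands stayed defective, you might wrongly blame a second mutation.

In P. aeruginosa, a parB integrant can have apparently normal ParA and ParB levels and still segregate and swim badly, whereas restoring the native locus repairs both. The reason is unknown and the evidence narrow, so for your species this is only a suspicion.

I would spend the fortnight. Use a sacB vector, select the second crossover, and confirm by PCR and sequencing that the vector, duplication and deletion allele are gone. Then compare wild type, mutant, integrant and revertant in the same medium and growth phase, including minimal-medium cultures entering stationary phase, since that is where P. putida par mutants are known to produce anucleate cells and LB may show little defect to rescue. Score swimming separately, and count at least 5,000 cells before claiming full rescue.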